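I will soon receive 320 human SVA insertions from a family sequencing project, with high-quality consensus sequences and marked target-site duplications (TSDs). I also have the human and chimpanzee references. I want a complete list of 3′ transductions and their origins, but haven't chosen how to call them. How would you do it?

You need to separate signal from background among candidates of very different sizes. A cutoff suited to the conspicuous ones will systematically sacrifice the rest. In mass spectrometry, a default intensity filter can preserve main peaks while erasing the faint related ions needed to assign a mass.

Here the tempting filters are a 30 bp minimum and a unique match. They would leave a convincing but incomplete list, because SVA transductions can be about 9 bp, often just the parent's TSD, and longer ones may also occur in sibling insertions.

Align each insertion to its subfamily consensus and keep all extra sequence before the downstream TSD, except poly(A) and isolated substitutions. Leave repeats unmasked. Map the longer pieces, passing over hits followed by poly(A) or bracketed with an SVA by one TSD pair. The true origin is usually also in chimpanzee. For short pieces, find candidate parents through shared variants, and call a transduction when the bases match those immediately after a parent's tail, beginning with its TSD. Label the rest unresolved.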